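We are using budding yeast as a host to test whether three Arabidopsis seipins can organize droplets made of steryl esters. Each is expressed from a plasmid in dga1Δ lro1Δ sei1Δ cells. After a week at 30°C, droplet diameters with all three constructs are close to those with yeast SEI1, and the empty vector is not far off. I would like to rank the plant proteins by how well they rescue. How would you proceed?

You cannot rank rescue until the empty vector shows a clear defect. Your host has only sparse, small droplets at 30°C, so an inactive construct can pass for a working one. Replace the week of growth with 24 hours at 37°C. The cells then store more steryl ester, and those without seipin accumulate both tiny and supersized droplets.

1. Preculture three independent transformants per plasmid, including empty vector and yeast SEI1.
2. Inoculate selective, inositol-free synthetic medium containing 2% glucose at OD600 0.1. Grow matched flasks at 37°C and 30°C, at 200 rpm, and verify viability and stationary phase.
3. Image entire cells in 1 µg/mL BODIPY 493/503, gathering roughly 1,500 diameters and counts from 100 or more cells per construct, zeros included.
4. Provided warming adds droplets in the SEI1 control and clearly separates it from empty vector, rank constructs by how fully they restore its size distribution.

This approach rests on yeast seipin complex mutants. A plant protein might be unstable at 37°C, so check its abundance and localization before interpreting failed rescue.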